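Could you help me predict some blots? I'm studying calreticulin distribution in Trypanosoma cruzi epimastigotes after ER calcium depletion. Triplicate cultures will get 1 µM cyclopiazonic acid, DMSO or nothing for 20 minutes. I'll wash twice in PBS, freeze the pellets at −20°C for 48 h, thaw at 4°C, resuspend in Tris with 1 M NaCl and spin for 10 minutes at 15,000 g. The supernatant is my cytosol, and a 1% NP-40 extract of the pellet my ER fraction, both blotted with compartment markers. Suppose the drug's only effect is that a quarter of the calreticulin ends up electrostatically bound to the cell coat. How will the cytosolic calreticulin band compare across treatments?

The detail that matters is the 1 M NaCl in your resuspension buffer. That much salt is a standard way to strip electrostatically bound proteins from membranes and cell surfaces, and you add it before the spin that defines your cytosol. The supernatant will therefore contain both true cytosolic protein and whatever the salt removes from the coat.

Could the PBS washes remove the surface pool first? They would take away loosely attached protein, but PBS has roughly physiological ionic strength, similar to that of the medium in which the protein bound. A pool that is stably attached in culture should largely survive two brief washes and then come off in six to seven times as much salt.

So I expect a stronger "cytosolic" calreticulin band after cyclopiazonic acid, with the DMSO and untreated bands weak and similar to each other. The extra signal could approach a quarter of total calreticulin, less anything lost in washing, and the NP-40 fraction should fall accordingly. This will look like export from the ER to the cytosol, although the cytosol has gained none.

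Your compartment markers are unlikely to warn you. The cytosolic marker will be released equally in all treatments, and a luminal ER marker such as BiP should stay mostly in the pellet, because salt does not dissolve the membrane enclosing it. The shift will look both clean and specific to calreticulin.

To separate the two locations, give intact cells a brief, cold high-salt wash before freezing and blot that wash, checking with your cytosolic marker that the cells have not lysed. Then release the cytosol in a buffer of roughly physiological salt. Staining live, unpermeabilised cells for calreticulin would provide independent confirmation. Under your supposition, the drug-dependent signal will appear on the surface and in the salt wash, and the cytosolic bands will be alike across all three treatments.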